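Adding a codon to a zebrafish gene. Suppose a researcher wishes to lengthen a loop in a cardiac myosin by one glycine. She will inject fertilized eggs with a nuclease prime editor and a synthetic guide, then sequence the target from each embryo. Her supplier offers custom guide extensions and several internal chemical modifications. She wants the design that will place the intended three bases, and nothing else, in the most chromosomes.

Because the editor breaks both strands, it seems sufficient to encode the insert and let end joining finish the repair. Guides built this way, called springRNAs, typically leave only a few percent of alleles exact. A pegRNA with a short homology arm does several times better, probably because base pairing positions the second junction.

The extension should therefore run from the scaffold through about 13 nt of homology template, then the reverse-complemented insert, and finally 10–13 nt of primer-binding site.

An abasic spacer is no substitute for the arm. It hinders the reverse transcriptase from copying scaffold, and in cultured human cells this increases exact insertion. In embryos the scaffold products decline with no detectable increase in exact ones. The reason is unknown, and with few loci examined, a slight gain cannot be excluded.

Two measures keep these effects apart. Precision divides exact reads by edited reads, and improves when errors merely vanish. Yield divides exact reads by all reads, and answers the researcher's question. She should measure both in about ten separate embryos and choose by yield.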